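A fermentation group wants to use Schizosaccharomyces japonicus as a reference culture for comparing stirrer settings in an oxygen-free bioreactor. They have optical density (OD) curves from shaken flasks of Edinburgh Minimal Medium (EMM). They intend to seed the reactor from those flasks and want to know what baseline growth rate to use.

Cells bring lipids made in air. After n doublings, each retains roughly 1/2ⁿ of that stock, so early growth may reflect reserves. Therefore, preculture anaerobically in the same medium through exponential phase, then reinoculate. Sustained growth follows OD = OD₀ exp(μt), so the slope of ln(OD) against time gives your baseline, μ.

Because hopanoids replace sterols, μ can approach aerobic values in sterol-free EMM at 37 °C. Yet laboratories' EMM results conflict, without explanation, so pilot this sequence in your reactor at its working temperature. Tested fallbacks are yeast extract with supplements and buffered, supplemented yeast nitrogen base.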